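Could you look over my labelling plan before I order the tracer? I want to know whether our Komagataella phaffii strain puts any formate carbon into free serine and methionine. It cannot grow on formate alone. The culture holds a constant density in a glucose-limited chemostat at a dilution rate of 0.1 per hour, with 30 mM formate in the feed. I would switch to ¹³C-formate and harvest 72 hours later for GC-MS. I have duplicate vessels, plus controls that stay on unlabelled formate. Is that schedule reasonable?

The usual approach is to supply tracer for a long time and harvest at the end. Its flaw appears in non-growing cells living on formate alone: they probably starve, assimilation stalls, and unlabelled biomass carbon dilutes the free pools. For those cells, limited evidence favours harvesting at about 24 hours.

Your cells receive glucose continuously, and constant density in a chemostat means they are growing at the dilution rate. They have a steady energy supply, so keep your 72-hour harvest.

1. Confirm that density and residual formate are stable, then switch feeds without changing any concentration. Run the controls identically.
2. Continue for 72 hours. That gives about seven volume changes, enough to replace nearly all the original medium and biomass, so labelling should be close to its plateau.
3. Draw samples straight into 60% methanol at about −27 °C. Filter without delay and extract the cells in hot 75% ethanol.
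4. Correct your GC-MS areas for natural isotopes, apart from those in the metabolite's own carbons. Divide each isotopologue's area by the total for that fragment.
5. Retain only fragments whose control distributions fall within 5% of theory.
6. Calculate labelling as the M+0 fraction in the controls minus that in the labelled vessels. Trust it when it is larger than both the measured control error and the spread between your duplicates.
7. Compare serine and methionine fragments with and without the carboxyl carbon. Label that remains when this carbon is absent supports direct formate incorporation. Label found only in that position could come from formate that was oxidised to ¹³CO₂ and refixed.

Enrichment may be modest because unlabelled glucose supplies most of the carbon. That contribution is constant at steady state, and an earlier harvest would not remove it. Report your result as formate incorporation during glucose-limited growth.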